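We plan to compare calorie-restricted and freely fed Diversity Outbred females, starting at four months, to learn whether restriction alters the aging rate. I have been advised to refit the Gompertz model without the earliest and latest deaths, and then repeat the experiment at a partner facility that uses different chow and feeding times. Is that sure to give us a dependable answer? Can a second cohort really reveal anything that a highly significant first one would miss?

Yes, a second cohort can expose a disagreement. In diverse females, early restriction can give a steeper slope and lower baseline in one cohort and no significant change in either under different husbandry, while roughly halving hazard in both. Strong significance does not protect you.

The refits are sensible diagnostics with no guarantee. Fit from four months and compare each arm's line with its age-binned log hazard. Move entry past the first 5–10% of deaths, then separately censor survivors at 90–95% mortality. If the fit fails or your interpretation moves, use survival curves and age-specific hazard ratios. If it holds, report both parameters with intervals for that cohort. Stability is not replication.

Start the partner's mice at four months too, and estimate the between-site differences in slope and baseline effects, rather than comparing P values. Two agreeing cohorts are not known to be sufficient, and even identical protocols have not been shown to reproduce a split.

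Run both sites, lead with Kaplan–Meier curves and Cox ratios, and reserve any aging-rate statement for conditions in which the split recurs.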